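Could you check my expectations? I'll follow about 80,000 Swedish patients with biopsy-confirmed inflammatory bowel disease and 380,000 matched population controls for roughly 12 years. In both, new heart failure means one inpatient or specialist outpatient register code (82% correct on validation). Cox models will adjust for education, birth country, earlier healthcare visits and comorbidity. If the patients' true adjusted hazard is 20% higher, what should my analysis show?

My first thought is what the 18% of incorrect codes do to the comparison. I can picture 100 recorded cases in controls, 82 real and 18 false. Over equal follow-up, patients would have about 98 real cases. If false codes arise at the same rate in both groups, patients total 116, giving a hazard ratio near 1.16. If false codes rise in step with real cardiac disease, as is plausible for borderline diagnoses, the ratio stays at 1.20. Either way, the dilution is small.

Next I wonder whether patients collect extra codes because they see specialists more often, or because anaemia and low albumin cause breathlessness and oedema. A 50% excess of false codes would lift the estimate only to about 1.25. To produce 1.20 with no real effect, their false-code rate would have to be slightly more than double that of controls. That seems unlikely for a diagnosis usually made after cardiac assessment, particularly with adjustment for earlier visits and comorbidity. Some extra detection of mild disease may remain, and it would work against the dilution.

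For precision, I'll assume roughly three to four events per 1,000 person-years. That gives around 3,500 to 4,500 cases among patients and 14,000 to 18,000 among controls, so the 95% interval should extend about 0.04 either side.

I would therefore expect your analysis to show a clearly raised adjusted hazard ratio close to 1.2, perhaps slightly below it. An estimate of about 1.18, with an interval of roughly 1.14 to 1.22, would be typical.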